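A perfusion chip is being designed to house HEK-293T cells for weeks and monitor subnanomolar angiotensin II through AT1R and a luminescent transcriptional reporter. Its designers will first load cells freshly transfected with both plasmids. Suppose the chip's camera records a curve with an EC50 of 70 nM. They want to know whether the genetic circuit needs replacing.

What would rejecting the circuit now get wrong?

It would treat the prototype's sensitivity as final. In this cell sensor, transient co-transfection gives an EC50 more than a hundredfold above a selected, receptor-integrated pool's.

Would changing the plasmid ratio settle the matter?

They cannot count on it. The ratio affects expression and fold induction, but its influence on EC50 is unclear.

What should they do?

They should integrate AT1R, select for about ten days, and test the pool with a transient reporter. Its full dose-response curve, including subnanomolar doses, should decide the circuit's future.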